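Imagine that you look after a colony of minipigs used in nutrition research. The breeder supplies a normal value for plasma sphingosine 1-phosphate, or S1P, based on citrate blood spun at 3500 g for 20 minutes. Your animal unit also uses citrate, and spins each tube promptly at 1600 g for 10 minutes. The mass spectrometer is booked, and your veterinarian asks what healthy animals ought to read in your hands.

Look at those twenty minutes at 3500 g. Most of you will reason that platelets store S1P, harder spins remove more platelets, and so our pigs should read higher than the breeder's. But in human citrate plasma, the curve can turn upward again. A very gentle spin gives high values, a moderate spin can remove the platelet excess, and twenty minutes at 2000 g or more can bring a small rise. Tightly packed red cells may be the source, although that is unproven. Not every lab sees this, and you must test it in pigs yourselves.

So begin by counting platelets in both preparations. The dial cannot tell you what remains, since the same setting works well in one lab and poorly in another, for reasons we don't understand. If plenty remain, transfer the plasma and spin it at 15,000 g for ten minutes before freezing. Once counts show that both preparations are depleted, and only then, tell your veterinarian to expect somewhat less than the breeder's figure. Nine-tenths is a placeholder guess.

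Now replace the guess. Divide each pig's fresh blood between the protocols. Take the natural log of your result divided by the breeder-protocol result, average those logs, and compute a confidence interval. Exponentiate the average and both limits. Multiply the breeder's mean by that factor.

Then make sure the numbers are comparable. Both must treat citrate dilution, nominally ten percent, alike. Never substitute serum, because clotting releases S1P. If you precipitate with methanol, use deuterated S1P as your internal standard, since C17-S1P can elute earlier and be suppressed differently. Make calibrators in fatty-acid-free albumin, as those in pure methanol can read low.

Finally, measure the carrier, apolipoprotein M, if you can. Healthy humans give a Spearman correlation near 0.6, and high S1P with weak correlation suggests platelets or clotting. Hard spinning hardly disturbs that correlation, so only your paired tubes will expose its effect.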